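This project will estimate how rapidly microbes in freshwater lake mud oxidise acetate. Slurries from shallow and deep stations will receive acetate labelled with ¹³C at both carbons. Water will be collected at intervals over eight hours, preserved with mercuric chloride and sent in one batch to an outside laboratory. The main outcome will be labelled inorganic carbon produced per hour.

Poisoned samples from seagrass slurries given sucrose sometimes show signs of persisting metabolism. Lake mud cannot be assumed exempt, and acetate respired during shipment would bias our rates.

We will therefore confirm each vial's dosing and mixing, and immediately freeze a matching aliquot at −20 °C at every time, including zero, for acetate measurement. The approach has prior use, without benchmarking against poisoning alone, and will not catch every failure. Vials whose inorganic ¹³C above background exceeds twice the molar acetate loss by more than measurement error will be reported and excluded.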